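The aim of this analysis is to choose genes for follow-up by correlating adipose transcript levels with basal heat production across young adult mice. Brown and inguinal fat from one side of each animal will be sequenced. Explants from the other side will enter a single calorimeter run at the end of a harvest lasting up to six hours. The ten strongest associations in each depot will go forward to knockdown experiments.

The ranking requires baselines that reflect the animal. Six hours on ice lowers basal heat in both mouse depots, so chilled collection would mix storage effects into every correlation. Brown fat loses about half even in BIOPS preservation buffer, yet remains highly responsive to isoproterenol, so stimulation will not serve as a quality criterion. Explants will instead be held in DMEM at 37 °C, which largely maintains basal output. Genes will be ranked within each depot against blank-subtracted heat per gram from warm-held explants loaded within six hours.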